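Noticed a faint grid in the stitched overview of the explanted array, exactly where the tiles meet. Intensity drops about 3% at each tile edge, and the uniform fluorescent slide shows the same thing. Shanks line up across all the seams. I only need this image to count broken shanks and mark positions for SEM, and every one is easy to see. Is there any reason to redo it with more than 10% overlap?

No, keep the image you have. Overlap is there to let the software register the tiles, and since the shanks line up across every seam, 10% has done the job.

The grid is ordinary vignetting, a slight falloff in illumination and collection towards the edge of each field. Seeing the same pattern on the uniform slide confirms that it comes from the optics, and a 3% dip won't hide a shank or make an intact one look broken. More overlap would only soften the seams at the cost of extra imaging time. If you later want the overview for a figure, you can use the slide image to flat-field correct the existing tiles and restitch with blending, so save it with the raw data.

Go ahead with the count, and label the broken shanks by row and column on a copy. Include a scale bar and an asymmetric landmark, such as the wire bundle exit, and note which side you imaged, because a regular array is easy to misread once it's rotated on the SEM stub.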